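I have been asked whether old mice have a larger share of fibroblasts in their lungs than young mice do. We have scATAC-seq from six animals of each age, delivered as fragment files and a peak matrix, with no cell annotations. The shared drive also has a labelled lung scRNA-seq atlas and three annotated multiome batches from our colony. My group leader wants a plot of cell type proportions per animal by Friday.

The obvious move is to carry the atlas labels through the multiome cells using the peak matrix, enhancers and all. But my proportions are just counts of labels, and fibroblasts mistaken for pericytes could blur or mimic an age effect. Each nucleus registers only a small fraction of the peaks. Summing by gene can give fewer wrong calls, probably because steadier counts are worth more than the lost distal detail.

So I will count fragments across gene bodies plus 2 kb upstream, processing the multiome and ageing samples identically. The multiome stays as my Seurat bridge. I will build its ATAC reduction from these gene activity scores, project the twelve animals into it, transfer labels and only then tally proportions.

I cannot assume the advantage holds in lung, since support for it is limited. I will rotate the multiome batches as bridge, predict the other two from ATAC alone, and average the per-type error rates under matched label names. If peaks do better, I will switch. Fibroblast errors deserve their own look before I plot anything.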